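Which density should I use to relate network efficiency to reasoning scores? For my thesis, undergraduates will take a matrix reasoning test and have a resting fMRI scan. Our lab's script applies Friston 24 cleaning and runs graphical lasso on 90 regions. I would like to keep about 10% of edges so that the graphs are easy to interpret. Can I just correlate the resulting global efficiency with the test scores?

You can keep 10%, but add a step ahead of the lasso. Average the 90 series at every time point, regress each region on that global signal, and fit the residuals.

The lab script alone leaves a problem. For participants and processing like yours, global graph measures are associated with head motion when about 5–25% of edges are kept. Should lower scorers also move more, efficiency could appear related to reasoning for that reason. Prior regression weakens the association with motion. Feeding the global signal in as an extra column leaves it untouched. Denser graphs have only a weak association, although going denser doesn't clear it as thoroughly as regression.

Run the original script too, matching everyone at 10%, and see how each version's efficiency correlates with mean framewise displacement. If the original's confidence interval hugs zero, it is adequate on this score. Otherwise, take the regressed version as primary if its correlation is smaller.

Being less motion-sensitive doesn't prove a network right, so give your examiners both reasoning correlations alongside both motion correlations.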